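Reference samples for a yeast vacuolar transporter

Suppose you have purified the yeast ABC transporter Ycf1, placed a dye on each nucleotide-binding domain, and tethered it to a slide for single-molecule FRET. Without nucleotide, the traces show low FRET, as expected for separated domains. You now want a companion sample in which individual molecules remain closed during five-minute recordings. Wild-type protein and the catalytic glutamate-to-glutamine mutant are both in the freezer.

Test two candidates, the mutant and vanadate-trapped wild type, and choose by measured closed lifetime. The mutant often gives closed structures, but these show abundance only. Wild type stays closed for roughly 1/k_hydrolysis + 1/k_reopening, while the mutant escapes by reversing closure, after 1/k_reverse. If hydrolysis is fast and the opening rates are similar, the mutation gains nothing. Vanadate can also fail, leaving some transporters mostly open.

1. Decide what you need. Locating the high-FRET peak takes only enough closed molecules, although turnover does not guarantee them. Five uninterrupted minutes takes a trap.

2. Give both proteins 5 mM Mg-ATP and saturating substrate, such as 10 µM for a submicromolar ligand. Add 1 mM orthovanadate to part of the wild type, leaving the rest untrapped. Vanadate captures ADP after hydrolysis, so it needs active enzyme.

3. Preincubate through many turnovers and keep the ligands present during imaging. Ten to twenty minutes is an untested starting point, so check fresh fields until the high-FRET fraction levels off.

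4. Record for longer than the untrapped closed dwell, because short traces make cycling molecules look locked. Try 300 ms frames at low laser power, accepting that brief openings may be missed. If dyes last only about 100 seconds, reduce exposure further.

5. Report molecules that never close in long recordings with ATP, and exclude them from kinetics.

6. Measure closed occupancy and dwell time in all three samples. Obtain k_bleach from irreversible signal loss, keeping reversible FRET drops separate. For dwells ending either way, use 1/τ_closed = 1/τ_observed − k_bleach.

7. Accept a trap only if it clearly outlasts untrapped wild type. Keeping half the molecules closed for five minutes requires τ_closed above about 430 seconds. If neither qualifies, you can still estimate bleaching from closed segments, censoring each at opening.

These settings come from MRP1, which has one active ATPase site, so check them on your protein.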